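This method is for interpreting negative results when testing cell-type-specific enhancers in transgenic reporter animals. The usual approach calls an enhancer inactive when its line shows no GFP while matched lines do, which assumes that the target cells are present and normal. In young adult Drosophila carrying synthetic Kenyon cell enhancers, GFP-negative lines can also lack the Kenyon cell marker Dachshund, despite verified constructs and a shared landing site. This can affect most or all of a screen's negatives, so scoring GFP alone risks calling enhancers inactive on too little evidence.

One possibility is that the cells are lost or have changed identity, which could make a functional enhancer look silent. Alternatively, the cells may be present and the enhancer inactive, with Dachshund missed through technical failure or low expression in that stock.

To check, stain the negative line, a positive line and the landing-site stock in one batch for GFP, Dachshund, nuclei and a mushroom body marker such as Fas2. Image the full depth of the Kenyon cell clusters and compare them with the controls. Confirm that Dachshund labels other neurons in the same brain, and restain if it does not.

One way to stain for GFP and Dachshund uses at least ten brains per line, from adults under 10 days old. Fix them in 4% formaldehyde for 20 minutes, then block for 3 hours in 5% normal goat serum in PBS with 0.3% Triton X. Incubate overnight at 4 °C with rabbit anti-GFP (1:1,000) and mouse anti-Dachshund (dac1-1, 1:250). Apply spectrally separate secondaries at 1:500 for 2 hours at room temperature.

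If the Kenyon cell region specifically lacks both signals, the first thing to try is to set the line aside as inconclusive and test an outcrossed or independent transformant. Report that both signals were undetectable, without claiming cell loss. For a conservative success rate, divide active lines by all tested lines, including unresolved ones.

The pattern is known for synthetic Kenyon cell enhancers in one vector at one landing site. For other enhancers, cell types, stages or animals, include the inexpensive co-stain anyway, but confirm that the marker is missing before making new lines.

The usual reading, no detectable activity at that stage, is right when the target cells and their marker look normal, or when an independent genetic label already confirms their identity. By default, co-stain every reporter-negative line, and call its enhancer inactive only once you have seen the target cells.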